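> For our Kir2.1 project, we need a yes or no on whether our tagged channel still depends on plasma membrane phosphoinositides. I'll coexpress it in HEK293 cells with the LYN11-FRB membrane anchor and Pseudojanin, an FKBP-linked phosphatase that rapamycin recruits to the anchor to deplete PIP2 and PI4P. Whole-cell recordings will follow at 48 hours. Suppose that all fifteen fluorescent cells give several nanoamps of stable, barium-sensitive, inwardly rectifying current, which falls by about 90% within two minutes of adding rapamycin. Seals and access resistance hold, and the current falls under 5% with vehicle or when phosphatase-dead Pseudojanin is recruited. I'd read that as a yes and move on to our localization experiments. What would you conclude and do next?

At issue is whether anything other than phosphoinositide loss could remove 90% of this current within two minutes of adding rapamycin.

Rundown is a natural candidate, because whole-cell dialysis can deplete PIP2 and silence Kir channels. However, the baselines are stable and vehicle produces a fall of under 5%, so it cannot explain the effect. Deteriorating recordings are excluded by the steady seals and access resistance. Series resistance error at several nanoamps would tend to understate the starting current, and hence the fractional fall, rather than create one.

Rapamycin could block the channel directly or act through mTOR, and bringing a bulky protein to the membrane could disturb the tagged channel. The phosphatase-dead control includes both the drug and the recruitment, yet the current persists. The effect therefore requires catalytic activity.

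The current might belong to another channel, but several nanoamps of barium-sensitive inward rectification is far beyond the usual HEK293 background. For the same reason, native subunits are too scarce to plausibly lend lipid sensitivity to an otherwise insensitive construct. Removal of channels from the surface is also a poor explanation, since 90% internalization in two minutes would be extraordinary and PIP2 depletion generally impairs endocytosis. Rapid closure fits the known requirement of Kir2.1 for PIP2.

Pseudojanin removes both PI4P and PIP2, so the result does not apportion their contributions. Nor does strong depletion show that the tag leaves lipid affinity exactly as in the wild type. Neither limit touches the question asked, which is whether dependence on plasma membrane phosphoinositides remains. Finally, a response this large in all fifteen cells, against nearly flat controls, leaves no serious sampling doubt.

The answer is yes, with high confidence: the tagged channel still needs plasma membrane phosphoinositides for its activity. No further control is needed, and the localization experiments should come next.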